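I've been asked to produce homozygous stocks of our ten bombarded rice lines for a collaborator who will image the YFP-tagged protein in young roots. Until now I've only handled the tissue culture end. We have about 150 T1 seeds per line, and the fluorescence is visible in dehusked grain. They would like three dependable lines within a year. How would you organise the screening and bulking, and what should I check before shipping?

Grow fluorescent T1 seeds, identify homozygous plants by scoring their T2 grain, and bulk once more to ship T3 seed. At four to five months per generation, that fits a year if you sow soon.

First, score about 60 dehusked grains per line against wild type. Favour lines near three fluorescent to one dark, which suggests a single expressing locus. Germinate about 20 positives per line and examine the roots at five to seven days, since grain fluorescence does not guarantee a useful root signal. In bombarded wheat, even a 3:1 line can give dark seedlings from bright endosperm. Rice may differ, so count the fluorescent seedlings in each line, favour lines where roots and grain agree, and pot only those with a root signal. Send your collaborator images now, because correct localisation matters more than brightness.

Take the best five or six lines forward with 12 to 15 plants each, expecting a third to be homozygous, and keep the remaining seed in reserve. Bag the panicles, harvest each plant separately and score 40 grains. Homozygotes give all fluorescent grain, while hemizygotes give about a quarter dark. This test is unreliable in lines segregating near 15:1, so keep those as a last resort. If space is tight, copy-number qPCR can shortlist homozygous seedlings before potting.

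Keep two homozygous families per line, rechecking their roots as they germinate, and grow six to ten plants of each, which should yield thousands of seeds. Fresh grain may be dormant, so dry it and give it about five days at 45 to 50°C before sowing. Aim for 28°C days and 22 to 24°C nights with strong light, using ten-hour days to induce flowering if your cultivar needs them.

Before shipping, test the actual lots for germination above about 85%, normal root growth and consistent YFP in 20 to 30 seedlings. Bombarded lines can silence once homozygous, which is why you carry spares. Confirm the construct by PCR and, ideally, check for full-length fusion protein by western blot. A Southern helps you favour simple insertions.

Send a few hundred dry seeds in the husk for each of the best three lines, with null siblings or wild type as autofluorescence controls. Start the transfer agreement and any GM, import and phytosanitary paperwork now, as it can take months.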